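Two patches of cxcr4b staining flank the midline of a 28-hour zebrafish brain. They resemble the habenulae, paired structures whose progenitors express this gene, but are mainly neurons of the neighbouring pineal. A mutant with no habenular progenitors can therefore pass as normal.

In human blood cells given peptides for a day, interferon-gamma is taken to mark T cells that recognise those peptides. Yet the true responders prompt bystander cells to make it too, inflating the count.

In both, a real signal has more sources than its reader assumes.

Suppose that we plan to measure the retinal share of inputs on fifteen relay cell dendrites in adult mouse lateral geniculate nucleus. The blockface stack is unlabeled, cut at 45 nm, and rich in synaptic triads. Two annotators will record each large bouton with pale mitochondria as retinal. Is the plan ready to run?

Again one sign decides identity, so anything else bearing it joins the count.

| Sign | Intended target | Also selected |
|---|---|---|
| cxcr4b | Habenular progenitors | Pineal neurons |
| Interferon-gamma | Peptide-specific T cells | Bystanders |
| Large size, pale mitochondria | Retinal boutons | Interneuron dendritic terminals (F2 boutons) |

The retinal share may come out high, especially at triads, where retinal and F2 boutons contact the same dendrite. Changing the timing helps with embryos and blood, but here you need connectivity. Labs' results are mixed, so measure the overlap in your stack.

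The plan needs revising, because size and pallor do not establish retinal origin. Drop the size requirement, which loses small candidates. Inspect the whole surface of each pale or ambiguous bouton, and call it F2 if it both makes and receives synapses. Trace the rest: a dendrite with presynaptic sites indicates an interneuron, while an axon with consistently pale mitochondria supports retinal origin. Report the putative retinal fraction with and without unresolved candidates.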